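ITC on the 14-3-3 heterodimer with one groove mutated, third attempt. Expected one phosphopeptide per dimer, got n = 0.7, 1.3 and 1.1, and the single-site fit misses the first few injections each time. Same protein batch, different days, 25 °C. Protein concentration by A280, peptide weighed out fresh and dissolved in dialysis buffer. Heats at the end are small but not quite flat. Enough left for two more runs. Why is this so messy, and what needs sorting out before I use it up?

The wandering n most likely comes from weighing the peptide, since small portions carry weighing error, water and counterions. Make one stock, quantify it by A280 if possible or amino acid analysis, and match its pH to the dialysate, because residual TFA acidifies it. Spin and remeasure the protein too.

The repeated misfit and sloping tail suggest that the mutated groove still binds weakly, or that dilution heats are contributing. Titrate peptide into buffer first, which costs no protein. If that blank slopes, subtract it and refit. If it's flat, suspect a second site and test the double groove mutant if available.

Then run once to four or five peptides per dimer, discarding a 0.4 µL first injection, and compare one-site and two-site fits before spending the last sample.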